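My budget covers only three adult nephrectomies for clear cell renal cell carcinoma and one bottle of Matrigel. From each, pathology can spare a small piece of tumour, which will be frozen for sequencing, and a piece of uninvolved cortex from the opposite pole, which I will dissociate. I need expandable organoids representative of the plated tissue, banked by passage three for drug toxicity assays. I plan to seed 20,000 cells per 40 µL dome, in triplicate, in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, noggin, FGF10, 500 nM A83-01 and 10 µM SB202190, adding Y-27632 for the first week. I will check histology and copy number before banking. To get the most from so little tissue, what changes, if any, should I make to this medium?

The only tissue going into your domes is uninvolved cortex, so this medium has to grow normal tubular epithelium. The familiar trouble with clear cell cultures, where normal cells overtake the tumour, doesn't apply when the tumour goes straight into the freezer. Stray tumour cells from the opposite pole are unlikely, and your copy number check against the matched tumour should reveal any substantial outgrowth.

Of the cells you release, blood cells, endothelium and podocytes should fade away, while fibroblasts get little encouragement without serum and with A83-01 present. Tubular cells should respond well to EGF and FGF10, with R-spondin amplifying their own Wnt signal and Y-27632 carrying them through dissociation. Noggin, nicotinamide and SB202190 may be dispensable, but I wouldn't spend three irreplaceable samples finding out. I would expect a mixture of tubular segments, with proximal cells losing some transporter expression as they divide. That limits what a negative toxicity result means, but it comes with expansion generally, and dropping one ingredient is unlikely to prevent it.

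Your Matrigel goes quickly once you start splitting. Nine domes take only 0.36 mL, but if you split everything one to three, you will have used about 4.7 mL on plating passage two and over 14 mL on plating passage three. That would exhaust a 10 mL bottle before any assay.

The medium also matters differently once the drugs go in. N-acetylcysteine feeds glutathione synthesis and can react directly with compounds such as cisplatin, so part of your dose could be inactivated before it reaches a cell. Nicotinamide replenishes NAD, SB202190 blocks a stress response, and standard B27 contains antioxidants. All could make a toxic drug look milder, though I would expect their influence to fade largely after withdrawal.

So keep the expansion medium as it is. I'm fairly confident it will give you bankable tubular organoids. Freeze most of each culture by passage two to save Matrigel, and move the assay wells, controls included, into medium without those protective additives a couple of days before dosing.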